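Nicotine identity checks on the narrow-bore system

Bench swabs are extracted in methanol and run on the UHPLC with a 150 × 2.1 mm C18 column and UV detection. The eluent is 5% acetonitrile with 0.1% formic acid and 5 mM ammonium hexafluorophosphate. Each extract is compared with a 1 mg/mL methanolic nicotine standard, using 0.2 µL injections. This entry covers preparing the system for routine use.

Most people would check that 0.2 µL is under 0.1% of the void volume and proceed. However, when dilute hexafluorophosphate provides retention, even that little methanolic sample can distort peaks unpredictably.

1. Raise the salt to about 20 mM, which makes peak shape more tolerant of methanol.
2. Prepare samples in mobile phase where possible, removing the mismatch.
3. If neither is possible, try 0.1 µL, which corresponds to 0.5 µL on a 4.6 mm column.
4. Overlay six injections of your strongest solution, because this scaled volume is only an estimate.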